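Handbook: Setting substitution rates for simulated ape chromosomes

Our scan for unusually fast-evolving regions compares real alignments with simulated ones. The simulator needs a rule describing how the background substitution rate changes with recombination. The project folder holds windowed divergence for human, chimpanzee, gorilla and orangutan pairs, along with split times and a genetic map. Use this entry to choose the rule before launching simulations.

1. Calculate each pair's divergence–recombination covariance chromosome-wide and within the central half. Rapid substitution at the tips can make the total positive while the interior is negative.
2. Plot both against split time, because rate effects accumulate. An increasingly negative interior covariance means slower substitution at higher recombination, plausibly through purifying selection.
3. Shift the boundaries to confirm the sign, then give the interior its own rule. A pooled rule could run backward there.
4. Check every chromosome before simulating, because support for this reversal is mixed.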